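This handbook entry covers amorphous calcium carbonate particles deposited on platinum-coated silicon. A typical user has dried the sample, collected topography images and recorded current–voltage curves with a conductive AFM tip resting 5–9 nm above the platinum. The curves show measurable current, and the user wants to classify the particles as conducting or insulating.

Heights of 5–9 nm lie where leakage can mimic conduction, a range extending to roughly 20 nm. Other laboratories' limits vary, sometimes being far lower, so check ours.

1. Measure dry vaterite and gold particles of comparable heights under identical conditions, because leakage depends on the setup.
2. Plot near-zero-bias slope against contact height above the platinum, because diameter can overstate the gap.
3. Classify particles only at heights where vaterite reads as noise and gold still conducts, because lower points establish neither conduction nor insulation.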